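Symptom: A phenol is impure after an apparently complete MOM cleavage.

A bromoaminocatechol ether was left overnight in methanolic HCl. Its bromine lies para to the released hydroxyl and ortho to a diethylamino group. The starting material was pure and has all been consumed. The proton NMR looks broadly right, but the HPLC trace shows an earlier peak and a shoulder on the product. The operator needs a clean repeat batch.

Likely cause: HCl can strip bromine from this activated ring and install chlorine. The proposed equilibrium is ArBr + HX ⇌ ArH + BrX. Chloride makes the mixture chlorinating, but bromide gives Br₂, which can re-form the product.

Diagnosis: Obtain mass spectra of both impurities. Expect the debrominated arene at 78 below the product's ⁷⁹Br ion, lacking a halogen pattern, and the chloroarene at 44 below, with a 3:1 pair replacing the 1:1 pair. The chloroarene's matching aromatic splitting makes it easy to overlook by NMR.

Remedy: Switch to HBr before adjusting time or temperature, since neither adjustment removes chloride.

1. Prepare fresh substrate at 0.1 M in dry methanol. Avoid hydrochloride salts and electron-rich scavengers.
2. At −60 °C, gradually add acetyl bromide at 0.30 mL per mmol, expecting an exotherm.
3. After 30 minutes, warm to room temperature and leave for about 12 hours, until conversion is complete.
4. Concentrate directly to the hydrobromide under vacuum, and establish its stoichiometry by elemental analysis.

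This remedy has limited supporting evidence. Confirm by LC-MS that it works on a small sample first.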